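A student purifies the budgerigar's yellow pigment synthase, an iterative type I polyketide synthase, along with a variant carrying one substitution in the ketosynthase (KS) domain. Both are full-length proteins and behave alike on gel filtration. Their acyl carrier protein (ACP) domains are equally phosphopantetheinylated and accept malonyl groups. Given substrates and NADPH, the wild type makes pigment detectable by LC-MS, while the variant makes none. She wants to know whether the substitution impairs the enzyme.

**1. When can a properly loaded carrier make a healthy KS look inactive?**

This can happen when the ACP has been excised from an iterative type I synthase and supplied separately. It may accept malonyl groups yet fail to support condensation. In that design, free-standing *E. coli* holo-ACP should be tested alongside it from the start.

**2. Does that concern affect her interpretation?**

It does not. Both proteins are full length, so each ACP retains its natural tether, and the wild type shows that this arrangement works in her assay. A bacterial carrier is unnecessary. The ordinary reading is right: the substitution impairs pigment synthesis, and its position points to a defect in KS function.

**3. How should she finish the work?**

She should repeat the comparison with independent preparations at equal holo-enzyme concentrations, including no-enzyme and cerulenin controls. She should sample while wild-type product still rises linearly and report the variant relative to her detection limit. Measuring KS priming would help distinguish failed starter loading from a later defect.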